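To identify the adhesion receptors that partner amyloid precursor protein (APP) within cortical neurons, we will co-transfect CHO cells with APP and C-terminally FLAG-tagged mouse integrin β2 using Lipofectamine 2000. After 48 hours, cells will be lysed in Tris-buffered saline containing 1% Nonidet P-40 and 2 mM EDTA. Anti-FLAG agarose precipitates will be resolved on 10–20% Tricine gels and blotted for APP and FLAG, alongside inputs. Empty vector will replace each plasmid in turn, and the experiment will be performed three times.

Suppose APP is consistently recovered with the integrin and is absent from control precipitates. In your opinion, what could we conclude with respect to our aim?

Integrin β2 is CD18, the leukocyte integrin subunit. In the cortex it is expressed mainly by microglia, and it is not an established adhesion receptor of cortical neurons, which rely chiefly on β1 integrins. That matters because the aim is to find partners of APP within neurons, and two proteins must be present in the same cell to partner there.

Transfection bypasses this requirement by forcing both proteins into CHO cells. These cells also lack the CD11 α subunits that β2 needs to form a receptor, so much of the unpaired β2 would probably remain in the endoplasmic reticulum, where it could associate with abundant, newly made APP. The empty-vector controls show that recovery depends on the tagged integrin and is not simply APP sticking to the beads. Neither they nor the three repeats show that the association occurs naturally.

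We could conclude that overexpressed APP and integrin β2 co-precipitate from CHO lysates, directly or through other proteins. We could not conclude that we had identified a neuronal partner of APP.

I would first check that β2 is really the intended construct, and make β1 the leading candidate. Then I would immunoprecipitate endogenous APP from cortical neuron cultures with few glia and blot for β1, using control IgG and the reciprocal precipitation. Pursuing β2 would first require evidence of its expression in the neurons themselves, since a signal in whole cortex could come from microglia.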